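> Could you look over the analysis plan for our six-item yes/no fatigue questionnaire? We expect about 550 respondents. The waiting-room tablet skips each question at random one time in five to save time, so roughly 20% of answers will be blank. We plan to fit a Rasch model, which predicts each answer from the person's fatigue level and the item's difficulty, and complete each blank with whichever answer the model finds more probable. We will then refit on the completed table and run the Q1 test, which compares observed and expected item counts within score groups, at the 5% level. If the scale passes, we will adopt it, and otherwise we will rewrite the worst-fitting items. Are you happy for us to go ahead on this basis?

The blanks themselves are unlikely to cause bias. The tablet skips at random, so missingness is unrelated to fatigue, and each item will still have about 440 answers. That is ample for estimating six difficulties, and Rasch estimation does not require a complete table.

The filling step does more than complete the table, however. Where the model gives a 60% chance of yes, real respondents would say no four times in ten, but the rule writes yes every time. A fifth of the data would therefore follow a sharp threshold, whereas the model being tested describes a gradual probability curve. The inserted answers also enter the total scores, and so help determine the groups on which Q1 depends.

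The obvious worry is circularity, with answers supplied by the model flattering its fit. Some true misfit could indeed be hidden, but Q1 responds to departures in either direction, including answers that are too predictable. Each item would gain excess noes below its threshold and excess yeses above it. Refitting could absorb a uniform steepening, but these jumps fall in different score groups for different items and are unlikely to vanish. There is thus a serious risk of rejecting a sound scale and rewriting good items. The large sample offers no protection, since it makes a systematic distortion easier to detect.

Using only complete questionnaires would be valid, but the chance of receiving all six items is about 26%. That leaves roughly 144 people, and a pass would be weak grounds for adoption. Drawing the missing answers randomly from the model would restore the noise, but would dilute real misfit.

The plan should not go ahead as written. It is very unlikely to retain its 5% error rate, although the size of the distortion depends on the item difficulties. Leave the blanks empty, fit by conditional maximum likelihood, and compute the Q1 comparison from observed answers, conditioning on each person's administered items and score. Obtain its cutoff by simulating and refitting Rasch data with the same blanks, and let that result decide between adoption and rewriting.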